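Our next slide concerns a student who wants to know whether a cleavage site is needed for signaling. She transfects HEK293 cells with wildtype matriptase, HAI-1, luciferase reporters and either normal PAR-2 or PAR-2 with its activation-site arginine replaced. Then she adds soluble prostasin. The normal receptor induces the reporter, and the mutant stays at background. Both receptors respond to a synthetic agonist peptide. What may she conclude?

You will remember that soluble prostasin can mislead us when matriptase itself is locked as a zymogen. That form can appear dead until we coexpress active, membrane-anchored prostasin. Now look at where her mutation lies. It is in the receptor, and every well contains wildtype matriptase, for which soluble prostasin works perfectly well. Her normal receptor confirms that the stimulus is effective, and the peptide confirms that the mutant receptor can signal. She can keep her protocol and draw the ordinary conclusion that this response requires the PAR-2 cleavage site.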